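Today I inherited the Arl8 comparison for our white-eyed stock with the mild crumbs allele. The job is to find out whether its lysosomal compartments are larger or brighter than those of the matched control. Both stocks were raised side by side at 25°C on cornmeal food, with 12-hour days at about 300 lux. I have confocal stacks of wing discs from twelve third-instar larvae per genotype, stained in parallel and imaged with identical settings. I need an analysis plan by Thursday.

I paused over whether these animals needed brighter housing. That concern applies to adult photoreceptors, where this allele's early Arl8 change depends on light and vitamin A, probably through rhodopsin turnover. For retinas, 300 lux would risk a false negative, and I would use 12-hour days at 2,100–2,500 lux with dark nights, checking control Arl8 rows and mutant rhabdomeres.

These stacks are of larval wing discs, however. The cells have no rhabdomeres and no light-driven load of rhodopsin to degrade. I have no reason to rear new animals under stronger lamps, and the ordinary comparison is appropriate.

I will mask the genotype labels, outline the same region of each disc without looking at the Arl8 channel, and apply one spot-detection rule throughout. I will average size and intensity per larva, divide by the control mean, and report the differences with confidence intervals. If the genotypes look alike, I will report no detectable change in wing discs at that precision. I can start on the existing images this afternoon.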